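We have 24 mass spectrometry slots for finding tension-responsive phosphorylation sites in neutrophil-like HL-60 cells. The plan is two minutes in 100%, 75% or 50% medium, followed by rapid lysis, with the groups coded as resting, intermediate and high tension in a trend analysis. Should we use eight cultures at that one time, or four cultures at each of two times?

Before dividing the slots, look at the horizontal axis of that trend. You are treating steps in expansion as steps in stress. Wherever excess material is held in tucks, a whole range of sizes can share nearly the same stress, because the tucks give way first.

Your strongest dilution demands about 60% more apparent area, while neutrophils keep around 100% in their folds. All three groups might therefore sit at one tension. They would still differ in ion concentrations, crowding and shape, so you could get a convincing list of sites with the wrong label. More replicates would only lengthen it.

Near-doubling of volume in 50% medium can leave tether force in these cells without a significant change, probably through the release of folded membrane. Published results point both ways, so schedule a check ahead of the spectrometry.

At each dilution, measure tethers in the same cells before and at two minutes, with the 100% exchange as your sham. Match adhesion to the cultures that you will lyse, and measure volume separately. If a 20% tension rise would matter, gather enough pairs to resolve about 10% in force. Should force be flat, look for a stronger dilution that raises it without damaging cells. Then put eight cultures each into isotonic, swollen with unchanged force, and swollen with increased force, all at the time you verified.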